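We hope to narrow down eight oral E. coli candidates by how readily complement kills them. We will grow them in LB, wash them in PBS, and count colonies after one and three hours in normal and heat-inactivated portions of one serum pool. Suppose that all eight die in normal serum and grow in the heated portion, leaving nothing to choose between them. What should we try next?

**Best answer:** Many would suspect antibiotics in the serum, but growth in the heated portion would argue against that.

I would look at the single upbringing that all eight share. Organisms keep traits acquired before testing, so a screen can miss differences that would emerge after real-life conditions. Leaves of freshly cold-hardened cereals predict winter survival poorly in a freezing test, whereas late-winter leaves do better, possibly because they have experienced natural frosts.

Your broth cultures may be those early leaves, making the candidates look equally safe when they aren't. For reasons still unknown, a probiotic killed after LB can multiply in serum after glucose minimal medium. Sparse mouse evidence suggests that cells fresh from feces resemble the minimal-medium cultures.

Repeat with LB and M9 plus 0.4% glucose side by side, verifying sensitive and resistant controls in both. Divide final counts by starting counts without capping at 100%, so that multiplication shows. Rank on the highest survival, then check finalists using uncultured feces from colonized germ-free mice, if available.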